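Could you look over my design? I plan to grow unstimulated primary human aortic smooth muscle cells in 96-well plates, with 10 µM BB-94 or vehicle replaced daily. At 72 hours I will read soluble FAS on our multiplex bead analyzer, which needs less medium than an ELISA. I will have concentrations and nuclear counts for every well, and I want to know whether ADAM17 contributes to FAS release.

Plan a knockdown arm in case the drug does little. In these cells BB-94 lowers soluble FAS only weakly, even with daily replacement, yet depleting ADAM17 lowers it. Reading the same medium on beads will not protect you from discarding a contributor.

Transduce separate cultures with two independent ADAM17 shRNAs and a non-targeting control. Allow 48 hours each for culture, puromycin selection and recovery, then confirm depletion by western blot. Collect medium 72 hours later and divide soluble FAS by your cell counts.

Alongside, give control cultures BB-94 or vehicle, with identical solvent, feeding and timing throughout. Put a known ADAM17 substrate on the bead panel, and distrust a negative FAS result from any treatment that leaves that substrate unsuppressed.

If both shRNAs clearly outdo the drug, your screen understates ADAM17 dependence, though the comparison cannot tell you why. In that event, keep ADAM17 as a candidate, and test splice forms, vesicles and rescue before you call the release cleavage.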